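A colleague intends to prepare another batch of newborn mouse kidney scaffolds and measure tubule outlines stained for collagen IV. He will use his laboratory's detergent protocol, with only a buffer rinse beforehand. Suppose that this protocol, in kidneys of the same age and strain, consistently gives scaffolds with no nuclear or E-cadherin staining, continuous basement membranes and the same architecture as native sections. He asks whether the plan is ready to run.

The plan is sound as written. The age of the tissue does bring one concern to mind. Embryonic and newborn mouse pancreas loses its three-dimensional form when decellularized with acetone, NaOH and DNase, and its basement membranes become patchy. There the remedy is to crosslink first, for 5 minutes in 5 mM EDC in 0.1 M MES, pH 4.7. That requirement has not been shown to extend to kidneys or to detergents.

What decides this case is that his own protocol, on the same material, already removes the cells and leaves the structure looking native. Those are exactly the criteria by which an added crosslinking step would be judged, so there is no defect for it to prevent. It would also chemically modify the matrix and make this batch harder to compare with the laboratory's other scaffolds.

He should keep his usual detergent concentrations and times, stain the sections in the ordinary way, and measure the tubules without adding EDC.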